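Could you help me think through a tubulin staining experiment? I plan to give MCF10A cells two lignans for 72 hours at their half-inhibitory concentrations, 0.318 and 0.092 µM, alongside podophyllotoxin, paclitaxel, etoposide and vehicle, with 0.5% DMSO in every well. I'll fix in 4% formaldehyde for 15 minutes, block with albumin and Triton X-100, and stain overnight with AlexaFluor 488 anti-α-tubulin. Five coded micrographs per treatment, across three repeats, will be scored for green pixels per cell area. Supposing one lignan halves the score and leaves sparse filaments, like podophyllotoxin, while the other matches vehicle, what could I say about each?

An MCF10A cell in this experiment spends three days in 0.5% DMSO, which could in principle alter its microtubules. However, DMSO promotes tubulin assembly appreciably at concentrations roughly ten or more times higher, and every well receives the same amount. It is very unlikely to halve the score for just one compound.

A cell meeting a tubulin poison may lose filaments within hours, stall at its next mitosis, round up and float away during washing. The cells photographed at 72 hours are therefore the attached survivors. This could hide an effect confined to mitosis, but it would hardly create sparse filaments in spread cells. Etoposide shows whether growth inhibition and cell enlargement alone lower the score.

During the final transfer, a cell left in drug-free buffer can regrow microtubules within minutes, while a chilled cell loses them. Prompt addition of warm fixative keeps both effects small, and an intact vehicle network beside a depleted podophyllotoxin network would show that the contrast survived handling.

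Provided etoposide leaves the network intact, the first lignan can be said to disrupt microtubules in these cells, consistent with podophyllotoxin-like destabilisation. The halved score describes stained coverage, so it establishes neither a halving of polymer mass nor direct tubulin binding. The second lignan causes no detectable network loss in surviving cells at its half-inhibitory concentration. That suggests a different or subtler action, while leaving open effects on spindles, on microtubule dynamics or at higher doses.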